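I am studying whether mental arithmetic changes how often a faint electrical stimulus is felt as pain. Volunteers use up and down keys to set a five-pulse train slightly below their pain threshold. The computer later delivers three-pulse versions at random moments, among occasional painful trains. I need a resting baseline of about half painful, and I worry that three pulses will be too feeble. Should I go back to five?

Stay at three or fewer. Self-set stimuli can hurt considerably more when imposed, enough to outweigh both your reductions and make roughly three quarters of trials painful. Have volunteers target −5 or lower on a −50 to +50 scale, with pain starting at zero. Then pilot the real resting sequence and count ratings above zero. If well over half hurt, try two pulses or −10, and pilot again because those fixes are unproven. Resetting between blocks will not remove the bias, so watch ratings even when rising currents suggest habituation.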